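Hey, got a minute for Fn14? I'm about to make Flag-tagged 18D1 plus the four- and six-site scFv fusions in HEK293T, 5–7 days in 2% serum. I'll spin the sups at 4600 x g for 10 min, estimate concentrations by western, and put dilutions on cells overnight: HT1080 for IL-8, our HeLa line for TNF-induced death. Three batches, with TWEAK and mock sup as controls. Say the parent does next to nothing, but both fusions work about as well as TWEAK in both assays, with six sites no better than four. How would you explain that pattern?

Let's draw what each molecule can gather on the membrane. The parent has two binding sites, so it can hold a pair of Fn14 molecules, which generally signals poorly without further crosslinking. HT1080 and HeLa offer essentially no Fc receptor scaffolding to provide that. With four sites, we can bring enough receptors together to recruit TRAF2 and cIAPs and seed larger clusters. That drives NF-κB and IL-8, while diverting protective TRAF2–cIAP complexes from TNFR1 and sensitising HeLa cells to TNF.

Could aggregates be doing the clustering instead? ScFv fusions can self-associate, our spin won't remove soluble oligomers, and neither a western nor mock supernatant would reveal them. The inactive parent argues against general aggregation in this medium, although it doesn't control for the scFvs. Still, aggregates would have to supply nearly all the activity to overturn our explanation. These are dilute, secreted proteins that have avoided acid elution and concentration, and a small active contaminant would tend to vary between constructs and batches. Similar titrations across three batches would favour the designed molecules. Size exclusion fractions would test that directly if we later need to claim an exact active size.

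We should also ask whether western estimates could hide an advantage of six sites. They could easily conceal a roughly twofold potency difference, but would not explain matching plateaus or a parent that stays inactive across the dilution series.

The likeliest explanation is therefore a valency threshold followed by saturation. Two sites are insufficient, four already cluster Fn14 well enough to give TWEAK-like responses without Fc receptor help, and six add nothing detectable because receptor numbers or downstream signalling become limiting. We would describe both fusions as comparably effective agonists in these two assays, leaving small potency differences unresolved.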